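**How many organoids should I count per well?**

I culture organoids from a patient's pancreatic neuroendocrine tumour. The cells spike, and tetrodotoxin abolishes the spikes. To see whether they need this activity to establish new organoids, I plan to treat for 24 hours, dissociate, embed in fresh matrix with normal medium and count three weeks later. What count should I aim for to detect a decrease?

**Accepted answer:** The words "normal medium" matter more than your count. Those cells get three weeks of freedom to spike, and excitable cells released from a day's block can overshoot. You could end up stimulating organoid formation.

Keep tetrodotoxin in the matrix and every medium change through counting, and verify that spikes remain absent. Compare that with vehicle, using pilot variability to choose your numbers. Retain your planned treatment as a third arm and measure phospho-CREB before and after drug removal, since rebound needs checking in this tumour type.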